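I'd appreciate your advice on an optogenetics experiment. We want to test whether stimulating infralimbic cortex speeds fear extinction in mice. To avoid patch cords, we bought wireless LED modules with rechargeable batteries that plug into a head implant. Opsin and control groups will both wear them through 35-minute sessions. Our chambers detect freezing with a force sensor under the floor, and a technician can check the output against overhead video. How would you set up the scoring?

Begin by testing how the mice carry the module. They may rest it on the floor or wall with their heads lowered or tilted. Your sensor would register stillness whether they were afraid or resting, and your technician could not reliably separate the two either. Equipping both groups does not solve this, because rest counted as freezing could hide extinction in both.

Weigh the module with its battery, connector, and cement, and mount the lightest version low and centrally. No safe weight is established, and the evidence is only descriptive. Film habituated, unconditioned mice from the side for all 35 minutes, with and without modules, and compare travel, stillness, and propping.

If the module produces propping or more stillness than daily fluctuation explains, try a smaller battery or a supported patch cord with a rotary joint, then film again. Calibrate the sensor once posture is normal. Confirm that conditioned tones raise immobility from a low baseline, list doubtful time separately, and test your effect with it counted each way.

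If doubtful bouts remain frequent, do not report freezing with this hardware. Device-free mice cannot receive stimulation, so your comparison depends on fixing the load.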